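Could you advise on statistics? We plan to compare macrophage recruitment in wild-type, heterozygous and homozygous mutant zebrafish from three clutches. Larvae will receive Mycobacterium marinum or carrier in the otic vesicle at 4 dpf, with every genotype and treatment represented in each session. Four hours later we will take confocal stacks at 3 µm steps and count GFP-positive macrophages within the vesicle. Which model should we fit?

Variation between sessions is the usual anxiety, but each of yours contains every group, so a blocking term will handle it.

I would look harder at the response variable, which treats entering a compartment as equivalent to being drawn towards it. Whenever cells can make the journey without taking the last step, those two quantities come apart, and a strong response can be recorded as a weak one.

In the ear, that last step depends on age. At 3 dpf, counts inside the vesicle can reveal recruitment defects. At 4 dpf, macrophages enter less readily and accumulate around it. This is known only from qualitative imaging, and neither the reason nor the size of the shortfall is established, so there is no correction factor to put in a model. Your counts would run low, and genotypes that really differ could look alike.

Either inject at 3 dpf, or enlarge your stacks to include a band of tissue around the vesicle. To size the band, plot macrophage density against distance from the wall in a pilot of infected and carrier-injected wild types. Put its edge where the curves meet, and fix it before comparing genotypes. Record interior and band counts separately, then fit their sum with a negative binomial model containing genotype, treatment, their interaction, clutch and session. Report net recruitment for each genotype as the infected mean minus the carrier mean, and check that the differences survive a somewhat narrower and a somewhat wider band.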